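Anyone reconstituting translation would suppose that skipping the kinase stock gives a kinase-free reaction. My reading says otherwise: the ribosomes and other proteins can bring that activity with them, obscuring the contribution of newly made enzyme until they are cleaned.

Pharmacologists may have a related problem. Cells can seem indifferent to selective inhibition of a lipid-making enzyme, possibly because serum provides the lipid anyway. The explanation is unproven, but both cases warn me about inputs that nobody pipetted deliberately.

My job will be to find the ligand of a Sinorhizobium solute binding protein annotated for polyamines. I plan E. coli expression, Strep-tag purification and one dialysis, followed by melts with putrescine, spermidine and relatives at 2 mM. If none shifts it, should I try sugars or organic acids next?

E. coli makes polyamines, so it could be my serum, with the protein ferrying them in as ribosomes ferry kinase. My blank would be stabilised already, and I would abandon the right class.

I'm tempted to reply that 2 mM must stabilise even occupied protein. But true ligands can give nothing until exhaustive dialysis, and around 10 °C afterwards, probably because retained metabolite has gone. So first I'll dialyse through four changes with hard stirring and repeat the polyamines. If they remain flat, I'll unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, check for a cooperative melt and rescreen. Other classes come after that.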